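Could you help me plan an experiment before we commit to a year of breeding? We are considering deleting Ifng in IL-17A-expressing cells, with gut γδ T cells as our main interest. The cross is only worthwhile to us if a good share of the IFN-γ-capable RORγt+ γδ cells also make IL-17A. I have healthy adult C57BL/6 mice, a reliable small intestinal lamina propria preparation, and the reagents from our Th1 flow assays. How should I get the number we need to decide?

Intracellular cytokine counts arise when cells respond to a stimulus while their secretion is blocked, so capable cells that lack the right signal score as negative. Your population makes almost no IFN-γ after PMA/ionomycin or anti-CD3 alone. IL-12, the natural choice from Th1 work, elicits single producers about as well as IL-23 but fewer double producers, which could wrongly talk you out of the cross. Prime with IL-23.

1. Divide each mouse's cells among four wells of complete medium at 37°C. All concentrations below are final.
2. Give the first well mouse IL-23 at 40 ng/mL and the second IL-12 at 20 ng/mL. Leave the others unprimed. Incubate for 3 hours without any transport inhibitor.
3. Add PMA at 50 ng/mL and ionomycin at 750 ng/mL to the first three wells, and monensin (GolgiStop, 1 µL/mL) to all four. Continue for 3.5 hours.
4. Wash in cold PBS and stain for viability and surface markers. Fix, permeabilize and stain for RORγt, IL-17A and IFN-γ.
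5. Calculate 100 × (IFN-γ+IL-17A+ cells + IFN-γ+IL-17A− cells) / live RORγt+ γδ T cells, and subtract the fourth well's percentage. Correct each subset in the same way.
6. For your decision, divide the corrected double-producer percentage by the corrected total in the IL-23 well. Report both subsets with the stimulus.

Expect clear double producers in the first well and negligible IFN-γ in the third. If the first lacks IFN-γ too, check your IL-23's activity and the cells' Tbet expression before abandoning the project. IL-17A staining shows activation but cannot confirm priming. Tbet-deficient cells, if available, make a good negative control.

The evidence favouring IL-23 is modest and comes from steady-state mice, so let your paired wells show the size of the difference. These doses work but may not be optimal. Your number will describe inducible capacity, which does not establish secretion in the animal.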